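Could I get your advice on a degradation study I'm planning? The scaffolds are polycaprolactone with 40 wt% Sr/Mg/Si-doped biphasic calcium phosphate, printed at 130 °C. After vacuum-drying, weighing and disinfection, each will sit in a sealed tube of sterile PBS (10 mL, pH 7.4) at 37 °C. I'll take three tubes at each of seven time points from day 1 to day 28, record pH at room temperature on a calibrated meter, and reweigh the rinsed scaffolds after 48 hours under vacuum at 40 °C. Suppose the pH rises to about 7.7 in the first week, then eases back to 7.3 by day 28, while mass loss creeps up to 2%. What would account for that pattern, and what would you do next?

Your 10 mL of standard PBS holds roughly 100 µmol of phosphate, so reaching 7.7 takes about 9 µmol of base, and returning to 7.3 takes about 13 µmol of acid. Could the buffer drift that far alone? A sealed headspace holds only around 0.1 µmol of CO₂, and you measure at a consistent temperature, so drift should be nearer a few hundredths of a unit.

It is tempting to blame the decline on polycaprolactone, but it hydrolyses over years. Assuming a 100 mg scaffold, you have roughly 1 µmol of chains, and even one cut per chain would supply only about 1 µmol of acid. The ceramic has more capacity: roughly 0.3 mg of residual CaO or MgO could explain the rise, and precipitating 1–2 mg of apatite could explain the fall.

The likeliest account is therefore early release of alkaline species from exposed ceramic, which tails off as calcium phosphate reprecipitation lowers the pH. The 2% is a net loss, probably mostly mineral, and partly masked by deposition. Next, I would measure Ca, Sr, Mg, Si and P in the liquid, look for deposits by SEM, and check polymer molecular weight by GPC. Include PBS-only and plain polycaprolactone tubes, both of which should stay near 7.4.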